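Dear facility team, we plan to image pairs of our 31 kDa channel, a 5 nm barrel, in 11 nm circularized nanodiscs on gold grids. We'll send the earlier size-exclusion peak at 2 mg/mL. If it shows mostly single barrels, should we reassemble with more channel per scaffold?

Dear colleagues, your choice of sample rests on apparent size, and one such value can fit several compositions when changes cancel. An infection marker in beer is mistakable for a familiar plant compound because an oxygen missing from one half of the molecule reappears in the other, preserving its mass.

Your discs probably make a trade too, losing lipid as protein enters a belt that cannot grow. You might blame the assembly while discarding your pairs.

Please send the later peak before reassembling. For this channel, two-copy discs follow one-copy discs off the column, near singles made with a 9 nm scaffold. Store the peaks separately and check them by calibrated densitometry, where pairs should give equimolar channel and scaffold. We will then count barrels in class averages from each.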